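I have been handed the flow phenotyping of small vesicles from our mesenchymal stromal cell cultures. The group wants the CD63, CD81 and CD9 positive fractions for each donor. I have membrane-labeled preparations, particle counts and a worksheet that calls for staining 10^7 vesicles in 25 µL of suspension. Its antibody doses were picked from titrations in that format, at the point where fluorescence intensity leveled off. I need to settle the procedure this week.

I should compare 25 with 100 µL, and high with low vesicle input, for every marker before running any donors. The worksheet shows only that brightness plateaus at one volume. Brightness can stay level while the positive fraction changes, and CD63 can come out about fourfold too low in a small reaction that barely responds to doubled antibody. Good CD81 and CD9 staining would not warn me, since those can be indifferent to volume.

My first pair will be CD63 at 10 µg/mL with 10^7 vesicles, which takes 250 ng in the small tube and 1,000 ng in the large one. I will then extend each marker across 2.5–20 µg/mL and down to 2.5 × 10^6 vesicles, gating on dose-matched isotypes. I want the least expensive recipe where none of those three changes lifts the percentage.

The evidence is from a single melanoma line, so my cells and clones may behave differently. If positivity is still climbing at my largest volume or lowest input, I will extend the range before calling it complete.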